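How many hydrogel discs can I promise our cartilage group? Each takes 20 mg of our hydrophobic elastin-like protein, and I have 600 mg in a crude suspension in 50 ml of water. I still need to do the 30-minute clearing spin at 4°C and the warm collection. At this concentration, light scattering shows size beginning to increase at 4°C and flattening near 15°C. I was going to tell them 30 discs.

Thirty assumes no loss, but your protein is starting to aggregate at 4°C. Most will stay in the supernatant, with less remaining the longer you spin. Calculate discs as 600 × recovery ÷ 20. Half an hour leaves roughly 65%, or 19 discs, whereas 2 minutes leaves roughly 80%, or 24, before later losses. Use 2 minutes if it clears contaminants. Try that before urea, since 4 M can block warm collection. These recoveries come from one construct, so spin an aliquot and quantify both fractions on a gel before promising anything.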